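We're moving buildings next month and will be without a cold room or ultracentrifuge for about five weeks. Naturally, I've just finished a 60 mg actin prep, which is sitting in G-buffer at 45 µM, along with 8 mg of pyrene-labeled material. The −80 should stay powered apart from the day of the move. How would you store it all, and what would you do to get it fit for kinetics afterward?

I'd snap-freeze both as G-actin now, then recycle what you need once the ultracentrifuge is back. Five weeks at −80 °C is routine, and 45 µM is a suitable concentration.

Clarify both stocks while you can, in G-buffer with fresh ATP and DTT. You have about 32 ml of unlabeled actin, so freeze mostly 0.5 to 1 ml portions in liquid nitrogen, with some smaller ones for tests. Use 50 to 100 µl portions for the pyrene actin and keep them dark. Record a polymerization curve first as your reference. On moving day, bury the boxes in dry ice until the freezer is cold again, ideally leaving half in another lab's freezer.

Afterward, I'd do the following:

- Thaw quickly in room-temperature water, then put the tubes on ice.
- Polymerize with 50 mM KCl, 2 mM MgCl2 and 1 mM ATP for an hour at room temperature.
- Pellet at 100,000 g for 90 minutes to leave inactive monomer behind.
- Homogenize in G-buffer and dialyze cold for two to three days, with at least three changes.
- Spin again and gel filter on Superdex 200 or Sephacryl S-300, keeping the trailing half of the peak to avoid oligomers that shorten the lag.
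- Remeasure concentration and labeling, then repeat your reference curve.

For less demanding seeded assays, overnight dialysis and a hard spin are often enough. If you need actin during the move, keep some as F-actin on ice in a fridge with 0.02% azide, which suits filament work for a few weeks.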